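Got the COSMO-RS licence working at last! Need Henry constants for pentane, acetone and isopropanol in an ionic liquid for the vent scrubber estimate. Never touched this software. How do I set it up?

Calculate each solute's infinite dilution activity coefficient, then multiply by its experimental vapour pressure to get the Henry constant. That avoids the error in predicted vapour pressures. Assuming you have COSMOtherm:

- Choose a parametrization. BP-TZVP is the usual start, but for a diethyl phosphate liquid try BP-SVP-AM1 for pentane and BP-TZVPD-FINE for acetone and isopropanol, since each level biases solute families differently. Evidence for that choice is mixed, so check all three against measurements for your anion.
- Load the three solutes, cation and anion from the matching database, including their conformers. Missing ions need a TURBOMOLE COSMO calculation at the same level with the correct charge.
- Open the activity coefficient panel and set the solvent to 0.5 mole fraction of each ion, with the solutes at zero.
- Run at your scrubber temperature and about 15 °C above it, since absorption warms the liquid.
- Exponentiate the ln gamma output and halve it to convert from separate ions to the usual ion pair basis, unless your version has already done so.
- Multiply by the vapour pressures, about 68 kPa for pentane, 31 for acetone and 6 for isopropanol at 25 °C. Dividing by total pressure then gives the equilibrium slope, y/x.

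The Amsterdam version follows the same logic with its own database and parameters.

Expect pentane to be much the hardest to capture and the least reliably predicted, potentially off severalfold. Check NIST's free ILThermo database first and use measured values wherever they exist. For initial sizing, try 1.5 times the minimum liquid rate, and rerun with water in the solvent if the vent is humid.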